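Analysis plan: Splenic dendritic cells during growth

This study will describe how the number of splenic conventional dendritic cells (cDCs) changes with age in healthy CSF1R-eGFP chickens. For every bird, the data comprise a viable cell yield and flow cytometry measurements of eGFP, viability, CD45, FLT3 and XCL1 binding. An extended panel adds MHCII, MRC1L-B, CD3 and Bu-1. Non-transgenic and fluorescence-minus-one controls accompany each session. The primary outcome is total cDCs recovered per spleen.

**Definition.** Total cDCs will be all FLT3-high XCR1-positive cells, irrespective of eGFP. Requiring the reporter would be expected to remove about 20% of them, because some cDCs with a full level of surface CSF1R express the transgene weakly or undetectably. That share may change with age, so an eGFP gate could distort the trend as well as lower the counts.

**Gating.** The same sequence will apply to every file.

1. We will select a broad leukocyte scatter region, followed by singlets.
2. We will remove viability-dye-positive events, which can bind XCL1 independently of XCR1.
3. We will retain CD45-positive events.
4. We will plot all retained events as FLT3 against XCL1 binding and gate the cDC cluster. The fluorescence-minus-one control will define XCR1 positivity. The lower margin of the bright cluster will define FLT3-high, excluding weakly stained macrophage-like and mixed populations.

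**Outcomes.** Total cDCs will equal (step 4 events ÷ live singlet events) × viable yield of the same preparation, and will be summarised by age. As a secondary description, cDCs will be split by eGFP at a boundary set on the non-transgenic control. This split will not alter the total.

**Quality control.** We will verify that nearly all FLT3-high cells bind XCL1. Any sample without an eGFP-negative or low cDC minority will prompt a review of parent gates and acquisition thresholds. Both fractions will be checked for high MHCII and absence of MRC1L-B, CD3 and Bu-1. High MHCII alone will not be accepted as proof of identity.

**Limitations.** No fixed correction will be applied, because the expected loss is based on little evidence, from young birds of a single line. The reporter-negative proportion will instead be reported for each bird. Any dendritic cell types with low or intermediate FLT3 fall outside this outcome. Extension to other organs or infected birds would require the gates to be validated again.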